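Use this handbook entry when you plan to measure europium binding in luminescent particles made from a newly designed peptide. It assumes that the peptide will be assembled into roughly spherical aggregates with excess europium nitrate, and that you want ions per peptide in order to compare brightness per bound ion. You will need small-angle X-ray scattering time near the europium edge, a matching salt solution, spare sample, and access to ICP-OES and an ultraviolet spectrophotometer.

The signal arises because europium's scattering strength changes with energy near its edge while that of the other atoms barely moves. It therefore traces all europium concentrated in a particle, including any that is unbound. A homogeneous peptide–metal sphere allots the entire amount to peptide. For a short lanthanide-binding peptide in excess terbium chloride, the resulting count is about tenfold too high. The correction below works for that peptide but isn't established for new peptides, europium or nitrate, so this procedure includes a chemical check.

1. Split one preparation into two portions, so that both measurements describe the same material.

2. Record scattering from the first portion at several energies and subtract the salt solution. This removes bulk scattering, although enrichment inside the particles remains.

3. Separate the nonresonant, cross and resonant terms, and fit a homogeneous sphere. Its ions per peptide is the value to be checked.

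4. Pellet the second portion and wash it only briefly, since aggregates can redissolve with dilution and agitation. Measure europium by ICP-OES and peptide by ultraviolet absorbance to get an independent ratio for firmly bound metal.

5. Set the two ratios side by side. If they agree, the simpler model is sufficient for this count. A fitted value far above the pellet's points to overcounting.

6. Unless they agree, refit with peptide–europium complex, peptide-free europium salt and water. This is the key modeling step, because it lets the particle contain metal that the peptide does not own. Fit all three terms together, freeing the complex's ions per peptide, each solute phase's density and volume fraction, and the particle concentration and size distribution.

7. Take the ratio from the complex only and compare it with the pellet's. Record it as a model-dependent estimate, since the phases can trade contributions.

8. Base the brightness calculation on the fit that the pellet supports, and enter both the fitted and chemical ratios in the batch record.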